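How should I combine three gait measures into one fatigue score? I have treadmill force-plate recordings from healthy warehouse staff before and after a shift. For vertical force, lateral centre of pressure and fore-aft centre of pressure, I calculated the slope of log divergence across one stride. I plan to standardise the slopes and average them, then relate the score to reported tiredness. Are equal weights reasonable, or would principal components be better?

Revisit the slopes before choosing weights, because they probably describe different stages of divergence. By one stride, vertical force has usually passed its bend, which comes at around half to three quarters of a stride. Lateral centre of pressure goes on climbing until one and a half or two strides. The fore-aft curve flattens last, something its once-per-step rhythm would never suggest. Your score would blend one partly saturated curve with two unfinished rises, and neither standardising nor principal components can undo that.

Rerun each curve until you can see its plateau. Call its initial value b and its maximum m. Start the regression where it first reaches b + 0.1(m − b), and stop where it first reaches b + 0.9(m − b). Check by eye that this brackets the quick rise, since the approach fails when slow growth accounts for most of the height, and the quoted timings are only approximate observations.

Now standardise those slopes and build the score, starting with equal weights. Nobody should assume these fits are more repeatable, so test whether the relationship with tiredness holds with 15–85% limits, a different curve length and adjustment for walking speed.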